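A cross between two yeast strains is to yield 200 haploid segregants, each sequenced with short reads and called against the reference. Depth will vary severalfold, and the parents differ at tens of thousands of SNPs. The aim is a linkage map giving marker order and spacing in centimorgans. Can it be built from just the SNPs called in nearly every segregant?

Each segregant inherits parental blocks separated by crossovers. The recombination fraction between two markers is therefore recinant-type segregants divided by all segregants scored at both. Removing other markers changes neither count.

Nucleotide diversity, by contrast, counts differences per site, so it falls if a filter preferentially removes variable sites, as requiring near-complete calls does in individually called haploid fly genomes.

This map measures recombination and needs only dependable markers along each chromosome. Keep the nearly complete SNPs, order them, and convert their recombination fractions with your usual mapping function.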